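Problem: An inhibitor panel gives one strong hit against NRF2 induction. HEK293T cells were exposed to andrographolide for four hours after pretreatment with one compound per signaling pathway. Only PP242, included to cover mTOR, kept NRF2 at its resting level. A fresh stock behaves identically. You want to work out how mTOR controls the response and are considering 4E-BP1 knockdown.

Background: NRF2 builds up when an activator slows its destruction while synthesis continues. An inhibitor can interrupt this through any protein it affects. Fast turnover makes mTORC1-driven translation an attractive explanation, yet HEK293T cells can still induce NRF2 when starved or given Torin1 or rapamycin. Fresh PP242 retains the same unintended targets.

Procedure: Postpone the knockdown and verify the hit.

1. Prepare wells with vehicle, PP242, 250 nM Torin1, 20–100 nM rapamycin, or medium lacking serum and amino acids. Incubate each with and without andrographolide for four hours at the same oxygen level.

2. Adjust PP242 and Torin1 until phospho-S6K and phospho-4E-BP1 fall equally. This pair matters most, because they inhibit the same active site with different chemistry.

3. Subtract unstimulated from stimulated NRF2 after correcting for loading, and compare each increase statistically with vehicle's.

Interpretation: A block unique to PP242 is probably off-target. One shared by Torin1 justifies testing mTOR genetically. No alternative target has been identified, and experience elsewhere is mixed, so rely on the outcome with your activator.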